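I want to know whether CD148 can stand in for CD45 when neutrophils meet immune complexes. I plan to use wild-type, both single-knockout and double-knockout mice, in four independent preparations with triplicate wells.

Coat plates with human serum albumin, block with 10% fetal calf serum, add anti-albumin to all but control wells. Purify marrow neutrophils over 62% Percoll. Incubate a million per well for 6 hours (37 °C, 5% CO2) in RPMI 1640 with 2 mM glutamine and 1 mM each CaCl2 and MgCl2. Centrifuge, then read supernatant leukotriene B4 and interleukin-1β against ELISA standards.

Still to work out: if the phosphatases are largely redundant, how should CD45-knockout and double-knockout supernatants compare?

CD45-knockout supernatants should contain much more leukotriene B4 and interleukin-1β than double-knockout supernatants. I expect the CD45 knockout to be near wild type or moderately reduced, and the double knockout to be near the wells without anti-albumin.

Both phosphatases remove the inhibitory C-terminal phosphate from Src-family kinases, allowing Fc receptors to signal through Syk. If they are largely redundant, CD148 keeps this pathway working when CD45 is absent. With both gone, the kinases stay inhibited and immune complexes trigger little release.

Could unequal survival over six hours create that gap? Double-knockout cells would have to die early and almost completely, because leukotriene B4 production begins within minutes of stimulation. Marrow neutrophils mostly remain viable over six hours, and a modest difference in late apoptosis could not reduce a strong response to background. Leakage of interleukin-1β from dying double-knockout cells would, if anything, narrow the gap, and unstimulated cells hold little of it to leak. Each genotype's wells without antibody also show its spontaneous release. Survival is therefore not a credible explanation for a contrast this large.

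I will average the triplicates and compare antibody-dependent release across the four independent preparations. Substantial release from both single knockouts, with little or none from the double, will mean that either phosphatase can support the response and that CD148 can largely stand in for CD45.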